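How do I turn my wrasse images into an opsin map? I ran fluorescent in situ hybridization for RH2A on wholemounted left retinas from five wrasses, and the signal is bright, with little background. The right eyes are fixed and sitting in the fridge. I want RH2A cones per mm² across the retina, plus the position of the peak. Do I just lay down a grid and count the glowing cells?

Best answer: Get your numbers from the eyes in the fridge. Hybridization appears to strip photoreceptors from wholemounts, and the survivors can still label beautifully. Your densities could come out low, and uneven loss could move the peak. A finer grid will not bring those cells back.

Use your images to find out which cones carry RH2A. Compare fluorescence with brightfield in intact patches from every region. If virtually every double cone has exactly one positive member, you can count pairs in place of label.

Then mount the right retinas unhybridized, photoreceptors up, keeping track of orientation. Count double-cone pairs at about 200 systematic random sites with an optical fractionator, aiming for a coefficient of error below 0.1. At each site, RH2A density is pairs divided by frame area in mm². Counting both members would double it. Smooth with a Gaussian kernel matched to your grid spacing and read off the peak.

Evidence on the shortfall is limited and there is no standard correction, so measure yours by dividing labelled by morphological density in each region.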